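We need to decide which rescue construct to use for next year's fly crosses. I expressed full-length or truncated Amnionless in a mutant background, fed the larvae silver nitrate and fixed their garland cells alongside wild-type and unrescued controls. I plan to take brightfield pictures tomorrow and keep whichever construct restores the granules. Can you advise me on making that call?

Expose every cluster, controls included, to about 10 seconds of mercury-lamp light through the DAPI cube before taking its picture. Silver inclusions can otherwise be so faintly yellow that you discard a construct that works. UV browns them permanently, and unequal exposure could falsely favour one construct, so focus in brightfield and keep the timing, objective and illumination identical. The duration is only a starting point, so confirm on spare wild-type cells that longer exposure adds no darkening. Then judge rescue by the return of distinct brown granules, since shade is not a proven measure of quantity.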